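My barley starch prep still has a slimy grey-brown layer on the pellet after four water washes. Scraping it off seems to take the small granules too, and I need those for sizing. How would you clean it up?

Stop scraping and digest the layer with protease. It is mostly protein and cell wall material with small B granules trapped in it, so more water washes won't separate them. Return any scrapings you kept. If they went down the sink, start with fresh grain, because this prep is already biased towards large granules.

Resuspend the whole pellet at about 10 mL per gram in 50 mM Tris-HCl, pH 8, with 0.5% SDS and 0.1 mg/mL proteinase K. Mix gently at 37 °C for two to four hours, avoiding the usual 55 °C, where barley starch starts to swell. Pass it through 70 to 100 µm nylon mesh, rinse the residue well, and spin at about 4,000 g for 10 minutes. Pipette off the supernatant, respinning it if cloudy, and wash three or four times with water.

If the layer remains slimy, the likely cause is β-glucan and arabinoxylan. Once the SDS is washed out, give it an hour with amylase-free lichenase and xylanase at about pH 6.5 and 40 °C.

If a brown cap persists, or you have no protease, layer about 1 mL of slurry over 5 to 10 mL of 80% (w/v) caesium chloride and spin at 4,000 g for 20 to 30 minutes. Starch pellets while most of the protein and debris stay above. Repeat if needed, then wash thoroughly. A cheaper alternative is two or three washes in 2% SDS at room temperature, though it cleans less completely.

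Before discarding any fraction, stain a drop with iodine and check it under the microscope. Starch goes blue-black and protein yellow-brown, so losses are easy to spot.

For sizing, use the starch without drying it if you can, since small granules clump as they dry. Sonicate briefly and sample while mixing, because the large ones settle quickly. Normal barley should give two populations, at roughly 2 to 6 µm and 15 to 25 µm.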